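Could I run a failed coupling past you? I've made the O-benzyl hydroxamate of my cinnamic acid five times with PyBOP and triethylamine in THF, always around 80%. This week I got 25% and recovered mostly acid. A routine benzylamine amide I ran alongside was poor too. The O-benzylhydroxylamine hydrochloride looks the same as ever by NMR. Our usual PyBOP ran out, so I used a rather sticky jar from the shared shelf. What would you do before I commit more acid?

I'd replace the PyBOP. It should be a free-flowing solid, and stickiness suggests hydrolysis. Recovered acid and a poor benzylamine coupling both point to failed activation.

Borrow or buy a good batch and run two 0.1 mmol benzylamine couplings with a cheap acid, changing only the jar. Use 1.1 equivalents each of PyBOP and amine with 3 of triethylamine, and compare by TLC or LC-MS after an hour.

- If only the good batch works, return to your usual procedure and retire the sticky jar.
- If both struggle, repeat with fresh anhydrous THF and fresh triethylamine, since wet solvent or base is the next suspect.
- If you have no PyBOP to compare, run a phosphorus NMR. The active reagent appears near 32 ppm and its phosphine oxide near 15 ppm.

To get going without PyBOP, use 1.2 equivalents each of EDC hydrochloride, HOBt and your hydroxylamine salt with 2.5 of DIPEA in DMF overnight. HATU is a faster alternative. Try either on 20 mg first.

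Your recovered acid is reusable if its NMR is clean, and acidifying any basic washes you kept may return more. Store the new PyBOP cold and dry, and let it reach room temperature before opening.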